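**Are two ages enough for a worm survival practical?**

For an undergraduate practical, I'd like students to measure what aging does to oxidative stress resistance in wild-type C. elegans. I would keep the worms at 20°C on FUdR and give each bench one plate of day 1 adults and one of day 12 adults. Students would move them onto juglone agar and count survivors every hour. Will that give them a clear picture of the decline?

**Best answer**

Give the class five ages, and have them measure decline from whichever survives best. In worms kept your way, acute juglone resistance rises until about day 3, and day 1 adults die sooner than day 12 adults. Your two plates would teach students that aging makes worms tougher.

Stagger synchronized cohorts to reach adult days 1, 3, 5, 8 and 12 on the same morning, using 25 µM FUdR from adulthood. Each assay needs at least three biological replicates of 20 worms per age. Have some benches score fresh 240 µM juglone plates hourly, while others score plates at 37°C hourly for 8 hours. Analyze each assay by repeated measures ANOVA and compare the age rankings. Day 1 is a valid baseline for that heat assay, so the contrast will be instructive.

Results differ between labs, so run the series yourself before writing the handout. Expect day 3 to lead on juglone, and if it does, have students report the drop from day 3 to day 12.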